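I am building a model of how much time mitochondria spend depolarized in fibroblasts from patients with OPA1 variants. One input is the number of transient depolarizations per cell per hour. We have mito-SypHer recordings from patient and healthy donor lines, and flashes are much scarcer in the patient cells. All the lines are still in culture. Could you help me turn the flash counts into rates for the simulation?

Your model needs a rate measured with a voltage probe. A flash appears only when a depolarization produces a detectable matrix pH rise, and OPA1 loss can nearly abolish that response while depolarizations carry on. If only one drop in ten gave a flash, your input would be ten times too low. A correction borrowed from healthy cells would fail, because that fraction may be what differs.

Here is the plan.

1. Film each line at 37°C with SypHer (488 nm) and TMRM (561 nm, initially 20 nM) simultaneously, with frames no more than a second apart. Confirm that mitochondria are polarized and that both signals have room to change.
2. Hide the pH channel while selecting events. Accept sharp, reversible TMRM decreases that exceed a cutoff based on your baseline noise. A region that dims in unison counts once. Afterwards, use SypHer to reject focus changes.
3. Label each event coupled when SypHer in that region climbs above noise at the same onset, give or take a frame. Expect a roughly two-second rise and eight-second flash, with voltage sometimes recovering later.
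4. Obtain about 60–200 depolarizations per line in at least three experiments. For each cell, report depolarizations per minute and coupling, calculated as coupled events over total depolarizations. Keep eventless cells as zeros for frequency, leaving their coupling undefined.
5. Multiply the TMRM frequency by 60 for your hourly input, and take event durations from TMRM too. Compare coupling separately, because it describes the pH response, whereas frequency describes initiation.

Before fixing the parameters, check for apoptotic stress, which can reduce coupling early. Express wild-type OPA1 and remeasure both quantities, bearing in mind that rescue can be partial. Do not encode low coupling as defective fusion, since it does not identify a cause.

Not all labs find the same behavior. Test it in your untreated donor cells, where coupling should be near 90% or above.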